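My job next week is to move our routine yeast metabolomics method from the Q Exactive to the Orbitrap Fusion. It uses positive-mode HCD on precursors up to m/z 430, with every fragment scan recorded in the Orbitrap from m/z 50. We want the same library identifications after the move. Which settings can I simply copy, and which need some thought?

I should test the first mass before copying it. Starting at 50 works on a Q Exactive, but on a Fusion it can give poor spectra for precursors above about m/z 250, because fragments beyond roughly five times the start come out weak. Only a few unquantified examples support this, and experience varies between labs.

I'll infuse a standard near 400 with fragments above and below 250, then switch between starts of 50 and 85 several times, changing nothing else. I'm looking for a repeatable rise in absolute intensity above 250 with little change at 85–250. That would justify giving up the fragments below 85.

Why would the bottom of a scan affect the top? The suspected reason is that the instrument cannot transmit the whole ion range efficiently. That remains a guess, but my comparison is valid whatever the cause.

If I see that selective rise, the transferred method will start at 85. If the heavy ions gain nothing, I'll copy 50 across.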